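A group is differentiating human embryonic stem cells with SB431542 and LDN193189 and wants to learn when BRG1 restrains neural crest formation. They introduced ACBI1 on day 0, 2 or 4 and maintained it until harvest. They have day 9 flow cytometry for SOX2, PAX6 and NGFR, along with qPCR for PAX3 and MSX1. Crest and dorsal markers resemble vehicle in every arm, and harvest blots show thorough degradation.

Concluding that BRG1 never matters would confuse its absence at harvest with its absence during the decision.

Let dosing begin at time s, and let L be the delay until function is lost. This includes protein clearance and any subsequent chromatin lag, whose contributions are unresolved. If the sensitive period opens at time a, covering its beginning requires:

s + L ≤ a

When the period opens at induction, a = 0. Because L is positive even for a fast degrader, s must be negative. None of these arms qualifies.

Therefore, start 0.5 µM ACBI1 on day −1 and continue throughout, alongside vehicle. At induction, confirm that BRG1 is gone while OCT4 and NANOG persist. Shorter leads are untested.

A window has two edges, so move one at a time. Hold the endpoint fixed and start on days −1 through 3. Then hold the start at day −1 and wash out on days 0 through 3, verifying protein recovery. Choose the shortest exposure matching continuous treatment, separately for each readout and cell line.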